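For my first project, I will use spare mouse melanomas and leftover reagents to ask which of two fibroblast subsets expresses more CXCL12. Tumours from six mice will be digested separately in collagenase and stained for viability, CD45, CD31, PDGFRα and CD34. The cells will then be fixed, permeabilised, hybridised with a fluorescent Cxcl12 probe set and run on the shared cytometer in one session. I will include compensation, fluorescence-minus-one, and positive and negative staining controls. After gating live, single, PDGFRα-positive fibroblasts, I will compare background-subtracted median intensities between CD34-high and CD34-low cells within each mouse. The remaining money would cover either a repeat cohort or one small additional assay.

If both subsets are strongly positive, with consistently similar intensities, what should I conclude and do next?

Your controls should make a tie believable as a measurement. Autofluorescence can differ between subsets, particularly in pigmented tumours, but subtracting each subset's own background deals with that. Strong signal above a clean negative control argues against both populations sitting at the detection floor, and comparison within each mouse removes most variation in digestion and staining. Warm collagenase could shift transcription, although I doubt it would bring an abundant message to the same level in both subsets six times over.

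The larger risk lies in moving from Cxcl12 RNA to CXCL12 protein. Reading fluorescence as expression works well for antibody-stained surface markers, where the molecule of interest stays on the cell being counted. Your probe detects the message for a chemokine that must still be translated and exported. Fibroblasts in different states could carry equal amounts of message and release quite different amounts of protein. I cannot say whether yours do, but another cohort measured the same way would leave that question equally open. Intracellular antibody staining would also be ambiguous, because a cell that exports quickly can look dim.

If the paired differences are tightly grouped around zero, conclude that the recovered subsets contain similar Cxcl12 mRNA per cell, and report the confidence interval. Then spend the remaining money on a small CXCL12 secretion ELISA. To make that possible without new mice, cryopreserve part of each digest before fixation. Sort the two subsets from those aliquots, culture equal numbers overnight in small volumes, and compare CXCL12 in the medium per viable cell, pooling tumours in pairs if fibroblasts are scarce. Thawing and culture may shift output, so describe that result as secretory capacity after isolation.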